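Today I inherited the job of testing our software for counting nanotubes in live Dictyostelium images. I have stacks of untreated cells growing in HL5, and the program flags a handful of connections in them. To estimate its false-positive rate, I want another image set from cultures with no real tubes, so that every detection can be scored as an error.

I can't assume that wrecking actin gives me blanks. These amoebae make tubes in 5 µM latrunculin A, and about 25 times more than usual in 10 µM latrunculin B, perhaps using microtubules. I would be marking correct detections as mistakes.

My blanks will get 50 µM cytochalasin D, with live imaging in the drug after 30 minutes. That recipe has little evidence behind it, so I'll also inspect DMSO-matched vehicle, latrunculin B and two-drug dishes by eye. I'll trust the blanks if cytochalasin removes even the tubes that latrunculin induces.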